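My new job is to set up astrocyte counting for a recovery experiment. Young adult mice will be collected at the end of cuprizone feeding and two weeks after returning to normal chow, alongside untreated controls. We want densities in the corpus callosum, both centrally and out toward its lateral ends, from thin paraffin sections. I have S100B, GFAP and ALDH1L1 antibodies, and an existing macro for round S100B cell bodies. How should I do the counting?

A cell count arises in two stages: the antibody makes some cells visible, and the macro finds those. I have to settle the first stage before the second matters. In sections like mine, S100B reveals nearly all GFAP-positive cells at the untreated or demyelinating midline, but laterally it can miss a third or more. That lateral gap persists into remyelination, so it bears on all my groups.

ALDH1L1 is tempting, but it falls from its peak after cuprizone withdrawal, and I can't assume it picks up the missed cells. GFAP does detect them, though nobody should read my GFAP count as every astrocyte.

I'll fix the field positions and keep central and lateral counts apart. Before trusting the macro, I'll co-stain about three mice per group for S100B, GFAP and DAPI, and look for confirmed astrocyte bodies without S100B in blinded z-stacks at identical settings. The midline will be my positive control. Any S100B count will also need oligodendroglia excluded, for which I'll try a co-stain first. For the lateral fields, I'll use GFAP at 1:200 and report GFAP-positive cells.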